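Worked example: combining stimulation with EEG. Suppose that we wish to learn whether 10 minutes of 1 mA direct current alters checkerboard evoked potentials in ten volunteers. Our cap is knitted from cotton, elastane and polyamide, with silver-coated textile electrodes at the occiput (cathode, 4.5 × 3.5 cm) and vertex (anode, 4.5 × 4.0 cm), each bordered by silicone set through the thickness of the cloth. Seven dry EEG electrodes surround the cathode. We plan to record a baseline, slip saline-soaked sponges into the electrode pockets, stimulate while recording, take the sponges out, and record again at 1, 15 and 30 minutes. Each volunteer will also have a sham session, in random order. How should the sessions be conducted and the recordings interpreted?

The saline is the first thing I think about, because it wets cloth as readily as skin. Cotton could wick it outwards, enlarging the cathode and bridging the dry EEG electrodes, which would alter the recordings after baseline. That would require a continuous wet path, however, and the silicone runs through the full thickness of the fabric, interrupting it. Liquid could still escape underneath through hair, but sponges that are moist without dripping should make that a minor concern. Local dampness left after removal will also occur in sham.

Next I consider what the current does besides polarising cortex. It averages about 0.063 mA/cm² at the cathode and 0.056 at the anode, which are ordinary values. It also polarises the silver and puts offsets and drift on nearby EEG channels, which sham won't reproduce. Slow drift isn't locked to the checkerboard and should largely disappear with filtering and averaging. It would change the answer if it saturated the amplifier, so I would check the raw traces for clipping and discard the ramps. This matters mainly during stimulation and much less afterwards.

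I would go ahead with the design. I would let the dry electrodes settle before baseline, use the same measured saline volume each time, and insert and remove the sponges without shifting the cap, checking that the surrounding cloth stays dry. I would ramp the current over roughly 10 to 30 seconds, give sham the same sponges and brief ramps, separate sessions by about a week, and keep fixation, luminance and contrast constant.

I would then compare each person's change from baseline in N75 and P100 between active and sham sessions. A difference that persists at 1 or 15 minutes, perhaps fading by 30, can reasonably be read as a stimulation after-effect. A change shared with sham points to time, habituation or handling, while one confined to current flow deserves more caution.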